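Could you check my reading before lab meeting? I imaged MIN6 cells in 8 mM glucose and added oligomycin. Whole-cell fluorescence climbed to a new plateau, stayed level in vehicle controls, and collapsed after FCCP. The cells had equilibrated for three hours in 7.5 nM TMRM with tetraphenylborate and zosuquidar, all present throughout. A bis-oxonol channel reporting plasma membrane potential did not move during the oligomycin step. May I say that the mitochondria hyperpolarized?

Mitochondria supply most of a cell's light with these dyes. Quench-mode recordings assume that contribution is constant, so dimming by oligomycin can masquerade as hyperpolarization, and a mitochondria-free nuclear readout becomes necessary. Your 7.5 nM TMRM is nonquenching, however, so that artifact does not apply.

Go ahead with your whole-cell traces. Subtract background, divide by the pre-addition signal, and compare with vehicle across independent dishes. With plasma membrane potential steady, the extra uptake supports mitochondrial hyperpolarization. Report the direction, and leave millivolts until you have a full calibration.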